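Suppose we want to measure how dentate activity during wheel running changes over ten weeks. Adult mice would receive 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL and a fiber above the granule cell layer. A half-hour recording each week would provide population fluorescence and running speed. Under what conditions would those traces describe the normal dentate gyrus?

Fluorescence reports the activity of cells that contain the indicator, so it represents normal activity only if the indicator leaves those cells largely undisturbed. High-dose GCaMP6s fails that condition. It raises granule-cell excitability and, very likely through that change, produces generalized seizures. Normalizing the trace cannot undo altered physiology.

The trigger is the amount of this particular indicator, which leaves two things to change. We can substitute GCaMP6f, or dilute fiftyfold: 10^13 ÷ 50 = 2 × 10^11 vg/mL, still in 200 nL. Each nearly eliminates seizures in unimplanted adults.

Sampling comes next. Half an hour covers about 0.3% of a week and will miss most attacks. These cluster at weeks 6–8 without an implant, but can arrive at weeks 2–4 with a fiber. Our first mice therefore need 24–48 hours of video, EEG and EMG weekly across weeks 2–10.

We start with GCaMP6f. If its signal is inadequate, we try diluted GCaMP6s. If seizures occur, we analyze those mice separately and reduce the dose. If both checks pass, we run the full experiment.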